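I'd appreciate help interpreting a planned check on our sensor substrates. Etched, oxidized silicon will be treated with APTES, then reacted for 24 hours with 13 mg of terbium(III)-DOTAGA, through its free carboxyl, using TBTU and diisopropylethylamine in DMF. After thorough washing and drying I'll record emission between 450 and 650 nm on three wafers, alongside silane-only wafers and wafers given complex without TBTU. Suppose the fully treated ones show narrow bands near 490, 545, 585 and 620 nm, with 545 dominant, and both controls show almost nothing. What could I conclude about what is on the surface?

Let's ask what could make those bands. Silica defects, APTES and DMF residues can glow, but broadly. Four narrow lines with 545 nm dominant are the terbium(III) fingerprint, and the silane-only wafers confirm that the substrate isn't responsible.

APTES also provides protonated amines that could hold an anionic complex as a salt. If that survived washing, though, we would see it without TBTU, and we don't.

TBTU does more than activate the carboxyl: it releases hydroxybenzotriazole, which absorbs UV and might brighten adsorbed terbium. To fool us, both would have to survive thorough washing in close contact, which is unlikely for such soluble species. Could the base or solvent strip out the metal? DOTA-type cages are very inert, and mild base in DMF at ordinary temperatures shouldn't open them.

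We can conclude that the surface carries luminescent terbium(III) whose retention depends on the coupling reagent. That is good evidence that Tb-DOTAGA is grafted through amide bonds to the aminosilane, as intended. The bond is inferred from the chemistry and controls, and the spectrum alone doesn't tell us the coverage, uniformity or whether we have a monolayer.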